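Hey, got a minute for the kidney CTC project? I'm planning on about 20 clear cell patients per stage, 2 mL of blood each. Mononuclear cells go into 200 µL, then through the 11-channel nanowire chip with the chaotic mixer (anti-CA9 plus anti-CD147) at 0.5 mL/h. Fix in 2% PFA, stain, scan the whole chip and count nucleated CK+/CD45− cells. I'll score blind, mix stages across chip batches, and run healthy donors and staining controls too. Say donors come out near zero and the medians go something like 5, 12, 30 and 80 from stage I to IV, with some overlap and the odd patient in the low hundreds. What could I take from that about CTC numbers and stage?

The final count is the number of tumour cells in 2 mL of blood multiplied by the fractions surviving separation, transfer, capture and staining. Cells can be left in the density gradient, the tubing or the effluent. Losses of a similar proportion in every sample lower all the counts but preserve their order, so the question is whether recovery changes with cell number or stage.

Saturation is one possibility. However, even a few hundred cells cover a tiny fraction of the capture surface. Leukocytes carrying CD147 will occupy some of it, but their input is broadly similar across patients and is unrelated to the few tumour cells among them. Saturation would also flatten the trend. At the low end, tumour cells travel among millions of mononuclear cells, so there is no plausible small set of sticky sites that removes the first few selectively. Each has about the same chance of capture, making low counts noisier without much bias.

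Phenotype is the other possibility. Clear cell tumours vary in CA9 and cytokeratin, so some cells will escape capture or go unstained. To create the whole trend, detection would have to be about sixteen times better in stage IV than in stage I. That is implausible with two capture antibodies, and dedifferentiation in advanced disease would more likely reduce detection. Near-zero donor counts argue against appreciable assay background, while blind scoring and mixed batches cover the main handling biases.

Those results would support the conclusion that detectable CTC numbers rise with stage, with medians of about 2.5, 6, 15 and 40 per mL, or roughly sixteenfold from stage I to IV. The counts describe captured CK+/CD45− cells and probably underestimate the total in circulation. Given the overlap, the finding is an association across groups, and a single count would not reliably stage an individual patient.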